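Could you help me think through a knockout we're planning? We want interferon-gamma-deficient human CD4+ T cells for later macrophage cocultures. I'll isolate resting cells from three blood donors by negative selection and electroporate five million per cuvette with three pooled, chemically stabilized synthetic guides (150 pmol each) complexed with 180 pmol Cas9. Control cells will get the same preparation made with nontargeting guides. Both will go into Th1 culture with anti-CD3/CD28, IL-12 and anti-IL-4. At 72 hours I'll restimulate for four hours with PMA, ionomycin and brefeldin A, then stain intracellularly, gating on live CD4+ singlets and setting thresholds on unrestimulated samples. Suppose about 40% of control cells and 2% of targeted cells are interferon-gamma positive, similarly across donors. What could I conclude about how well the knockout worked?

The reagent load is worth considering first, since pooling three guides could stress cells and blunt cytokine production. Even 180 pmol of Cas9 supplies roughly 20 million molecules per cell, although only a fraction enters. But your controls receive the same load and still reach 40%, and dead cells are excluded. Cutting adds stress that nontargeting guides don't, but a few breaks at one locus are very unlikely to silence 95% of would-be responders three days later, particularly with a stimulus as strong as PMA and ionomycin.

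Timing also works in your favour. Cutting and repair mostly take roughly one to two days, and interferon-gamma is secreted rather than stored. What accumulates during four hours of brefeldin A is newly made, so old protein won't conceal editing.

Losing autocrine interferon-gamma could weaken Th1 polarisation in unedited neighbours and slightly flatter the result. With IL-12 supplied and memory cells in the starting population, this is unlikely to explain much of a twentyfold fall.

You could conclude that the knockout worked very well across your donors, with about a 95% reduction in interferon-gamma-producing cells (1 − 2/40). That is a functional estimate among cells able to produce the cytokine, and an exact allele editing rate would need sequencing. The cells are suitable for your cocultures as a strongly deficient population with a small residue of producers.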